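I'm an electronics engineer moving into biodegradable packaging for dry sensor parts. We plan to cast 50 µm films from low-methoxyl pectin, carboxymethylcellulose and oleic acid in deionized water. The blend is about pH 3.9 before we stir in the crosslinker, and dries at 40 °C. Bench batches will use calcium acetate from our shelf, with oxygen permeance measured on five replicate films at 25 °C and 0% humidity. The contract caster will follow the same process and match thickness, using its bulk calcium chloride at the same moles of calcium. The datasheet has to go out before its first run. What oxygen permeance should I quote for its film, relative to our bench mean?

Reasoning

Equal moles of calcium suggest equal crosslinking, and matched thickness removes the obvious geometric difference. Chloride salts can attract water and plasticize a film, but testing at 0% humidity makes that a small concern once samples are fully conditioned. The remaining issue is whether the two anions leave the same dry material.

At pH 3.9, a substantial fraction of the carboxyl groups on pectin and carboxymethylcellulose is protonated and binds calcium poorly. Acetate is a weak base, with acetic acid having a pKa near 4.8, so it takes up protons and raises the pH. Some of the resulting acetic acid then evaporates during drying, drawing the reaction further. The bench salt therefore both supplies calcium and creates binding sites for it. The higher pH may also change how oleic acid disperses and allow some calcium soap to form.

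Chloride provides no such buffering. The blend should remain near its initial pH or become more acidic as calcium displaces protons. Chloride also stays in the film, where it can form salt crystals with sodium from the polymers. Oxygen transport through a dry polysaccharide film is sensitive to chain packing, oil domains and small defects, all of which could change. A good bench barrier might thus owe as much to acetate as to calcium, and five replicates would measure only the repeatability of that formulation.

The bench mean cannot safely be quoted for the contract film. Higher permeance with chloride is the more plausible risk, but findings on the anion's effect vary between laboratories, confidence in the direction is modest, and no multiplier is defensible. Cast the five bench films with the caster's calcium chloride at the intended dose, then quote their mean and spread at 25 °C and 0% humidity as provisional until the first production run is measured.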